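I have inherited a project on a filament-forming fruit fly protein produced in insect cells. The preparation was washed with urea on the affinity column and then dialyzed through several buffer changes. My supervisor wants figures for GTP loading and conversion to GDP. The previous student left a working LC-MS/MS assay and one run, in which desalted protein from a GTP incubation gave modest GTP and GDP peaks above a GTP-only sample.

Before interpreting that GDP, I need to know when it got there. This protein was made in cytoplasm rich in guanine nucleotides. Adenine nucleotides can stay with a protein through urea and dialysis, and the same may apply here, although I have no direct evidence. A GTP-only sample cannot show what came in on the protein. The deciding measurement is therefore an extract of protein that has had no GTP added.

I'll start with a portion straight from the stock. Then I'll run four replicated incubations: protein with GTP, the same batch without GTP, GTP only and plain buffer. From each, I'll withdraw whole aliquots at the start and at several later times. I'll desalt what remains in the same way throughout, measure protein recovery, and extract with 80% methanol containing labeled GTP and GDP standards.

My calibration matrix must be verified free of both compounds. A curve prepared in this protein's extract would have to be read as standard addition. I'll run solvent before the untreated samples to rule out injector carryover, and separate GTP from GDP on the column so that source fragments don't count as product.

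For each compound, treated protein minus GTP only, in moles per mole of recovered monomer, gives total occupancy. Untreated protein minus buffer, divided by its own recovered monomer, gives starting occupancy. Net loading is the first minus the second, and it must exceed replicate uncertainty to count. My supervisor gets all three numbers.

A high starting occupancy could conceal exchange, which I'd follow with GTP labeled differently from the standards. A negligible one needs no correction. Either way, desalting gives minimum occupancies, and a short-lived complex needs an equilibrium assay.

Conversion comes from the whole aliquots: (complete GDP formation rate − GTP-only rate − protein-only rate)/monomer concentration. Before assigning it to our protein, I'll examine phosphate release, a mock preparation and a catalytic mutant, measuring a baseline for each and allowing that the mutant may remain partly active.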